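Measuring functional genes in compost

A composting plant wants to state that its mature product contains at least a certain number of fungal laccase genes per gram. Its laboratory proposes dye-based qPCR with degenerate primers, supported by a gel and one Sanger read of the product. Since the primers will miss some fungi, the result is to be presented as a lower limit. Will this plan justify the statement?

Check the product's composition before claiming any number. For assA in groundwater, a correct band and matching read can conceal mixed products, all of which bind dye. In compost, this is a risk to test. Clone the original product from high-count and background samples without further PCR, sequence about 20 clones each, and identify them by DNA and protein searches. Keep the count if most clones are laccase and the gel shows no extra bands. Otherwise, report apparent copies that may be inflated, and drop "at least".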